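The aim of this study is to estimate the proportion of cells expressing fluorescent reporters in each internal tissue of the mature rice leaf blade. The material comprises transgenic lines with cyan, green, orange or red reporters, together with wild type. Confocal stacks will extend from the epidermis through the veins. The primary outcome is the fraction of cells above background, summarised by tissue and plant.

Preparation will be assigned by protein, because one brief fixation for all lines can produce false negatives after ClearSee treatment. Lines expressing mTurquoise2, mKOκ or tdTomato will receive 1.5 hours. Lines expressing mClover3 will receive two or three adaxial razor strokes while wet and then three hours, with neither step omitted. Lines expressing mNeonGreen will be scraped, imaged live and reported separately, as scraping and prolonged fixation both fail to retain adequate signal through clearing.

Segments of 5 mm will be fixed at room temperature in freshly made 4% formaldehyde plus 0.1% Silwet L-77. Vacuum will be applied throughout, with five opening cycles and further cycles at 15-minute intervals. Samples will be washed twice in phosphate-buffered saline and cleared for up to four weeks, with fresh solution every one to three days.

Because support for these conditions is only qualitative, counting will depend on a pilot for each reporter. Live scraped, freshly fixed and cleared portions of a positive leaf will be imaged with depth and settings held constant. Parallel wild type will define background, although it cannot expose reporter loss. If shallow cells fade after clearing, scraping and fixation will be revised before any proportions are calculated.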